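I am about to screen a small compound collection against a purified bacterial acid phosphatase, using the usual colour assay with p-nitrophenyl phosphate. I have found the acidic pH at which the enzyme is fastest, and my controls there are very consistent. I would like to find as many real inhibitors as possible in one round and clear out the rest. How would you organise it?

Run the entire collection at your optimum and again at pH 8 in a phosphate-free buffer. Consistent controls cannot reveal inhibition that appears only at another pH, and a compound that stimulates in acid may inhibit in mild alkali. Allow more time or enzyme for the slower reaction, keeping it linear. Quench with NaOH, subtract blanks and compare each compound with vehicle at the same pH. Reject it only if it inhibits in neither condition. Few observations support the reversal, so repeat any you find in a second buffer.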